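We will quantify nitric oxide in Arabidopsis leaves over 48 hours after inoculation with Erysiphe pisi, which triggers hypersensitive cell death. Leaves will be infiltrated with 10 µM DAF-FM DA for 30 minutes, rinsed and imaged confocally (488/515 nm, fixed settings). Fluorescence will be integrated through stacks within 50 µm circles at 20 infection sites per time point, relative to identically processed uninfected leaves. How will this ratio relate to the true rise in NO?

I first ask what else glows at these settings. Cells undergoing hypersensitive death accumulate oxidised and wall-bound phenolics, as do papillae beneath attempted penetrations, and these emit green light under 488 nm excitation. Uninfected leaves lack that material, so dividing by them cannot cancel it.

Would it be large enough to matter? A 50 µm circle is about the size of one epidermal cell, so it is centred on the brightest autofluorescence, and integrating the stack collects all of it. Against a dim control, an addition equal to the baseline would double the ratio with no change in NO. Hypersensitive cells are readily visible without any stain, so I expect at least that scale of interference, particularly from roughly 24 hours onward.

I also wonder about loading. DAF-FM DA needs esterases and an intact membrane, so dead cells may retain little dye, while local oxidants can increase its conversion in living neighbours. These effects pull in opposite directions, and the brightest late sites could contain the least working probe.

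I expect the ratio to overstate the NO rise once cell death begins, and possibly to show a late peak that is largely autofluorescence. I would image infected and uninfected leaves infiltrated without dye at every time point, then subtract their respective backgrounds or unmix the spectra. I would score living and dead cells separately and confirm that the remaining signal falls with the scavenger cPTIO. Even then, it is a relative index of NO rather than a true fold change.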